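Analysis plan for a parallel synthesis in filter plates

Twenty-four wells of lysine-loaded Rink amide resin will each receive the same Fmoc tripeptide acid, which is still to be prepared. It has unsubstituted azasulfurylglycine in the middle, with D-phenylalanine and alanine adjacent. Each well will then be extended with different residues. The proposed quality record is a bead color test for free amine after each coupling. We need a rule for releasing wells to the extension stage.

Release will depend on LC-MS of cleaved samples. Limited evidence shows that this fragment can leave mainly its N-terminal residue on the resin, and a color test would pass those shortened chains.

We will also revise the building block. It will carry N-terminal Alloc, and its sulfonyl-bound hydrazide nitrogen will receive Fmoc from Fmoc-OSu before the acid is freed and activated. This gives intact coupling and permits later on-resin alkylation.

Each chromatogram will be searched for both the full product and the product lacking two residues. Only wells showing good conversion to the full product will advance.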